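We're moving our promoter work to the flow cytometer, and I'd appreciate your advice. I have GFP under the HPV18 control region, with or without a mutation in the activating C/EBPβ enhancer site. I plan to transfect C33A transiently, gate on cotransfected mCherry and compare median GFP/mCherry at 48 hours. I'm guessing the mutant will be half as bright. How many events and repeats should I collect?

Settle the cell line before booking the cytometer. In C33A I would expect nearly overlapping histograms, because this site contributes little there. The reason may be that the line is short of BRM and BRG1, the chromatin-remodeling ATPases that C/EBPβ works with. Collecting more events would only measure a ratio near 1 more precisely.

Start by blotting candidate lines for both ATPases and for the LAP and LIP isoforms of C/EBPβ. Then transfect your pair into HeLa and C33A at several doses, keeping mCherry constant. Include a proven activating-site mutant. Don't qualify a line by its brightening with overexpressed LAP, which can stimulate this promoter in C33A too.

If HeLa shows a clear shift, plausibly around fourfold, do the main experiment there. You need about 8(s/d)² + 2 independent transfections, where s is the between-experiment standard deviation of log2(mutant/wild type) and d is your target log2 shift. Individual cells are not replicates.

My expectations come from limited reporter data, and not all groups agree, so let that side-by-side run decide.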